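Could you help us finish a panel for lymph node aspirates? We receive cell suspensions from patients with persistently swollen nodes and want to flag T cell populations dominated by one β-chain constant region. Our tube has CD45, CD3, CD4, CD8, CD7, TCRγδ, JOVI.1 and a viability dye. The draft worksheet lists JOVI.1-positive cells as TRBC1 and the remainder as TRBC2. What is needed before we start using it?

The most important change is to stain TRBC2 in the same tube. A tumor may display neither chain, and your worksheet would call it TRBC2+. JOVI.1 alone can also create misleading dim subsets in patients without T cell cancer. Subtraction suits only healthy cells with two clean peaks.

1. Select the added antibody for separation. JX1.1 and KFNM are reasonable candidates, whereas SAM.2 can undercount. Experience differs among laboratories, so verify your choice locally, including on reactive nodes.
2. Use conjugated JOVI.1 and confirm that the enlarged panel preserves its brightness.
3. Run several healthy blood samples, gating viable CD3+TCRγδ− singlets. Look for two discrete clusters, with about 3% or fewer cells unlabeled and a TRBC2 percentage close to the TRBC1-negative percentage.
4. For each patient population, report all four quadrants as percentages of that whole population. Rescaling to single positives hides unlabeled cells without repairing an undercount.
5. Investigate double negatives for weak staining or receptor loss, using the healthy control and surface CD3. Examine abnormal CD3-negative cells separately, since they fall outside your gate.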